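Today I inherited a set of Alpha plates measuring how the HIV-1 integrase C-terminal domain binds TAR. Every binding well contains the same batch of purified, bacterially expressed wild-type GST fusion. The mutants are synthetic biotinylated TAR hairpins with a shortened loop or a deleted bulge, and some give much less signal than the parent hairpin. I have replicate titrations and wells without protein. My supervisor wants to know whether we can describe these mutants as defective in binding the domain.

Hearing "integrase" and "RNA-binding mutant" together makes me check what was mutated. Protein substitutions such as K264A/K266A also impair binding to INI1/SMARCB1, so a maturation defect in those mutants cannot be assigned to RNA alone. Here the changes are all in the RNA, the protein is wild type, and the readout is direct binding between purified components. No protein surface has been altered and no INI1 is present. An INI1 assay would add nothing to this question.

I will do the standard analysis. From the parent titration, I will choose concentrations below saturation and clear of the hook region. For each hairpin, retained binding is (variant − background)/(parent − background), which I will report with its replicate spread.

I also need to confirm matching salt, RNA concentration and biotin labelling, and run a native gel to check that the hairpins have not formed dimers. If the reduction holds across that concentration range and those checks pass, I will tell my supervisor that these TAR mutants do bind the domain less well.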